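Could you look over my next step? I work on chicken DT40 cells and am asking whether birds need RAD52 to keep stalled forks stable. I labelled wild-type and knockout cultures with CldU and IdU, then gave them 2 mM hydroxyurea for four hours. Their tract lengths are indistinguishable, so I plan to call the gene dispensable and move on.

First repeat the experiment with S1 nuclease. Resection can leave one labelled strand standing, which stains at full length until S1 removes it.

1. Stall both genotypes with and without 50 µM mirin, and keep unstalled controls.
2. Permeabilise for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. As DT40 grows in suspension, pilot gentle spins for solution changes.
3. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
4. Split every sample between 20 U/mL S1 and buffer alone for 30 minutes at 37°C.
5. Wash with buffer, then 0.1% BSA in PBS. Pellet, lyse and spread.

Compare IdU in dual-labelled fibres against digested wild type. Shortening that needs S1 and is rescued by mirin supports hidden MRE11-dependent degradation. S1 also cuts gaps, so confirm nascent-strand exposure by non-denaturing staining after a 20-minute IdU pulse. The evidence comes from one fibroblast line, so establish the effect in DT40 yourself.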